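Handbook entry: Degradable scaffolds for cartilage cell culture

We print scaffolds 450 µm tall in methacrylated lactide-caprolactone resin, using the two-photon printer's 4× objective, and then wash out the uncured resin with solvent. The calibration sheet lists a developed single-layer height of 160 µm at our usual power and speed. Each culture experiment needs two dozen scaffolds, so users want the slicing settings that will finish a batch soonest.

The 160 µm figure describes a layer that never had to hold on to another. Usable spacing can be about five times smaller, probably because only voxel cores crosslink strongly. That factor rests on one resin and objective, so calibrate as follows.

1. Choose exposures at which single layers survive washing, since visible writing can still dissolve.
2. Print 100 × 100 × 450 µm blocks at spacings of 10–100 µm in 10 µm steps, at several powers and speeds. Keep production line spacing and substrate treatment so that the results transfer.
3. Develop them like scaffolds and image them from the side. This matters most, because overlapping layers can shrink, distort or separate in solvent.
4. Plot measured height divided by design height against spacing. Take the widest spacing that reliably gives intact blocks near 1. Excess height suggests overcuring.
5. If blocks fail, tighten the spacing first. Do not expect extra power or slower scanning to restore them.
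6. Save time by raising scan speed, then compare a scaffold before and after development to confirm the settings.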